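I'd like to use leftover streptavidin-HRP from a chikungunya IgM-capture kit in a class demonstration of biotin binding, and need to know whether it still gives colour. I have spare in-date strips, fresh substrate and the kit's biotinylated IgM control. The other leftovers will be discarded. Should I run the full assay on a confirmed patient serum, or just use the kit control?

Best answer: That control skips part of the assay, and a control can't expose faults in steps it skips. Because it binds both the plate and streptavidin directly, it can pass while failed antigen or detection antibody turns every patient negative.

For that to mislead you, though, your conclusion must depend on those two reagents, and you're throwing them away. They could well be dead without changing your answer. You're asking whether the conjugate binds biotin and turns over substrate, and the control needs both to happen.

Use the kit control as directed, beside the usual blank. Strong colour over a clear blank means the conjugate works.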